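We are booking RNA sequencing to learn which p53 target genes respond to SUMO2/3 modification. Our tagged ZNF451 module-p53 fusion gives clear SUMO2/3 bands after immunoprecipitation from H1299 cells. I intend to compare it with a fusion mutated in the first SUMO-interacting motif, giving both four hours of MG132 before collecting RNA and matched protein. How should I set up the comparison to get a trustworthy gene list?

Change both arms before sequencing, or real responses could disappear. Drop MG132, which can diminish the fusion's modification, probably through a shortage of free SUMO2/3. Then mutate the control's second motif as well, because the single mutant can still modify and repress p53. Compare intact and double-mutant fusions in untreated biological replicates.

The inhibitor's effect is not consistent across labs, so first pilot both constructs with and without it. Divide SUMO2/3 by tag signal in each immunoprecipitate, and confirm that the untreated pair is well separated before making libraries.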